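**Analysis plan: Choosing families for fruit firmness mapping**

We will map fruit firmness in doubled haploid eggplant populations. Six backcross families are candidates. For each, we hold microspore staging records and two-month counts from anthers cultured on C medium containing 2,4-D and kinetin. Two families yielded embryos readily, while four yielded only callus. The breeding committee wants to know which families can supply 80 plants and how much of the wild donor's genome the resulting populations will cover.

Before excluding any family, we will retest the four on half-strength MS with vitamins, 1.5% sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Callus-only genotypes can form direct embryos there within a month, so the existing zeros could needlessly cost us wild segments. Because this is not established across families, each donor genotype will contribute three replicates of 15 anthers to both media, with embryos and callus counted separately. Feasibility and coverage will be calculated from each family's better medium. The two productive families will stay on C.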